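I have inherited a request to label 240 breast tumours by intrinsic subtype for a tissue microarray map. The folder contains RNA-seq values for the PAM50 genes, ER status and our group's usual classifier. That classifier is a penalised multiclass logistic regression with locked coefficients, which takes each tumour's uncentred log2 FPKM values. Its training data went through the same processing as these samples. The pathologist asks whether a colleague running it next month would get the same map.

When do subtype calls wander between runs? It happens when genes are centred on a randomly sampled reference, whose small shifts tip tumours lying between two centroids. Averaging the within-subtype means equally and recentring is the remedy for that.

This classifier uses uncentred values and fixed coefficients, so it has no sampled reference to stabilise. Its inputs also match its training data in processing. I will apply it once, record each tumour's most probable class, and tell the pathologist that the same files will give the same map.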